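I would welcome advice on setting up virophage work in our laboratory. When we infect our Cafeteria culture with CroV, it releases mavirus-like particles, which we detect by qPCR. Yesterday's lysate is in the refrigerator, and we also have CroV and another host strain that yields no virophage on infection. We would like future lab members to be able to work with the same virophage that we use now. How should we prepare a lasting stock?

Store it as an integrated genome in frozen, cloned cells. Free particles reportedly lose infectivity on freezing, and your original culture can release a different mixture at each induction.

1. Filter the lysate twice at 0.22 µm, since one pass leaves CroV behind. Hold it at 4 °C and use it within two weeks.
2. Inoculate your other strain at several doses, without CroV. For one week, transfer 1 ml into 20 ml of fresh medium every second day.
3. Wash the cells and run qPCR for polymerase B, as integrase also occurs in inactive remnants. Calculate copies per genome as 2^(−ΔΔCt) with a host reference gene and a one-copy calibrator, or use standard curves.
4. Take a culture with 0.1–0.3 copies per genome, where most carriers should have a single copy. Seed several 96-well plates at 0.3 cells per 200 µl well. Screen after a week, expecting a few positives per plate.
5. Freeze positive clones and unmodified host by a protocol you have tested. Refrigerate CroV and renew it every few months.
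6. For recovery, grow a thawed clone and infect about 7 × 10⁵ cells/ml with CroV at a multiplicity of infection (MOI) of 0.01–0.1.
7. Once at least 90% have died, filter twice and count DNase-resistant virophage genomes. This can overestimate infectious particles five- to tenfold.
8. The yield will probably be small, so amplify once in unmodified host with virophage at MOI 0.01 or below and CroV at 0.1. Inhibition of CroV starts around 0.1–1 virophage genomes per CroV genome. Harvest as above, refrigerate, and use within two weeks.
9. Before relying on the stock, take one vial through recovery in replicate, since reactivation can be erratic. Include CroV-infected unmodified host as a negative control, confirm that multiplication requires CroV, and sequence to learn which variant you captured.

The freezing claim lacks supporting measurements, two weeks is only a working rule, and recovery after years is undocumented. You can test stored filtrate against fresh, and you should revive a vial periodically.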